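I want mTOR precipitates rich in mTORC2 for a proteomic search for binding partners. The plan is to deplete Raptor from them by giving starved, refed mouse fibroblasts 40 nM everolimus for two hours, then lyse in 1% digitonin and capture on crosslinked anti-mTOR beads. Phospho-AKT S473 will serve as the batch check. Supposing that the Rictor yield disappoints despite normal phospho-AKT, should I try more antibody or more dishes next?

Before scaling anything, consider that you are using a functional test to vouch for material you intend to isolate. A complex can keep its substrate phosphorylated in the cell and still be poorly recovered from a lysate, since only recovery requires it to withstand extraction.

Normal phospho-AKT could therefore lead you to blame the beads for a loss caused by your pretreatment. More dishes would supply more of a drug-altered preparation, whose partners might not represent ordinary mTORC2.

With these cells and this detergent, two hours of everolimus cuts Rictor recovery as well as Raptor recovery, and S473 gives no sign of it. How this happens is unsettled.

Your next experiment should be drug against vehicle, comparing Rictor per precipitated mTOR on denaturing blots from about four matched cultures. Similar mTOR with less Rictor would implicate the treatment, whereas poor mTOR in both would justify more antibody. For the preparation itself, omit everolimus and get your selectivity from an anti-Rictor capture. Check each batch by blotting the eluate for mTOR and Rictor before it goes to the spectrometer.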